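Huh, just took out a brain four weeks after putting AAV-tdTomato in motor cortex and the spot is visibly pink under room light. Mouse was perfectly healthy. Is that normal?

Yes, that's normal. tdTomato absorbs green light strongly, and after four weeks of good expression there can be enough to color the tissue pink. Old blood would look rusty or brown.

Process it as usual, with a few small adjustments:

- Photograph the spot now as a record of placement, and use it to guide blocking.
- Keep the brain covered during fixation and storage. You probably won't need antibody amplification except for the finest axons.
- Image the injection site and projections at separate exposures, since a saturated core makes the injection look bigger than it is.

Glance at the neurons in the core once you've sectioned it. There's no reason to lower the dose unless you find cell loss or blebbed dendrites.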